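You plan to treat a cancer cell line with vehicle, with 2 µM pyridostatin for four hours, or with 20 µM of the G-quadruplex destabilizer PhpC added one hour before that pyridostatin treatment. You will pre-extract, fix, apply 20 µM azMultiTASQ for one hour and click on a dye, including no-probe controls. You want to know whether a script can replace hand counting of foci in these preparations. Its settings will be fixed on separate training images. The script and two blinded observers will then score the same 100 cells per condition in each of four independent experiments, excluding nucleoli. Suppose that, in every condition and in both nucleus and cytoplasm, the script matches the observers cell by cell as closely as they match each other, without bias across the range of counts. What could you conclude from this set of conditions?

Replacing hand counting requires the script to give the numbers a careful person would get from the same images, so agreement between two blinded observers is a sensible benchmark. Could the script reach it unfairly? Tuning on the test cells would flatter it, but its settings are fixed on separate images. One unusually clean staining could flatter it too, but the comparison spans four independent experiments and 400 cells per condition.

The failure I would most fear is an error that changes with treatment. Pyridostatin may produce crowded, bright foci that a script merges, while PhpC may leave faint ones that it misses. Either error could distort a treatment effect while leaving a good pooled correlation. Here, however, agreement holds cell by cell within every condition, without bias across the range of counts. It also holds in both nucleus and cytoplasm, despite their different backgrounds. Nucleoli, whose large bright patches would be hard to count, are excluded by both methods.

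The script and the observers could still be counting spots that are not G-quadruplexes. No-probe controls reveal background from the dye and click reaction, but they do not establish what the probe binds. Pre-extraction may remove some targets, and either compound might alter probe binding. These possibilities would matter if I claimed that a lower count proved that PhpC had unfolded quadruplexes, and without a PhpC-only group I could not describe its effect alone. Yet they all concern what the images mean. The people and the script see the same images, so none undermines the comparison of counting methods. That comparison does not even require PhpC to work.

I would conclude, with good confidence, that the script counts non-nucleolar foci as well as these observers do, in both compartments and under all three treatments. The conclusion covers this cell line, staining protocol, imaging setup and range of counts, which is the use intended. I would adopt the script with its settings unchanged and stop counting these preparations by hand.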